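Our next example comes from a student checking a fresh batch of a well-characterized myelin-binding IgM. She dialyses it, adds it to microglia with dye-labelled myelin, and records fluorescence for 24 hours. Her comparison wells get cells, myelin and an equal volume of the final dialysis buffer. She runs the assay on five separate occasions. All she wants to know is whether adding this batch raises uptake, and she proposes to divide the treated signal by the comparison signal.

Look at what went into her comparison wells: dialysis buffer, with no antibody in it. That tells you her denominator is the amount these cells take up on their own.

You do have to be wary of this kind of fold change when the denominator comes from an isotype IgM. Such a control can drag the day-long myelin signal below baseline, and then a gap opens even if the test antibody has done nothing. But there is no control IgM in her reference wells to do any dragging. She already has the comparison that answers her question.

So we proceed exactly as she suggests. We subtract background, take the area under each curve, and divide treated by buffer for each occasion. We log those five ratios, find their mean and its confidence interval, and transform back. If the whole interval sits above one, this batch raises uptake. A new claim about specificity would call for a nonbinding IgM as well, but for her batch check, the simple ratio does the job.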